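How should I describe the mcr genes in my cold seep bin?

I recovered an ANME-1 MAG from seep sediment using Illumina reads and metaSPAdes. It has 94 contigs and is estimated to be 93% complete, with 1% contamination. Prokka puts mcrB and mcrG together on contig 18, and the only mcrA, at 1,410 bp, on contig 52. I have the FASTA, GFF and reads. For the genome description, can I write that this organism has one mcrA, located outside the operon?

Search the raw DNA after mcrG and inspect the neighbors of your mcrA before writing that. Full-length mcrA is about 1.7 kb, and some ANME-1 carry a second copy about 300 bp shorter. Their similarity may break the assembly inside the operon copy, leaving a remnant that never gets annotated.

Extract everything from mcrG to the end of contig 18 and run blastx against full-length ANME-1 McrA, or use nucleotide alignment if the stretch is very short. Searching Prokka's proteins would miss an uncalled fragment. On contig 52, check that mcrA lies clear of both ends and is flanked by XerC/XerD-type integrases.

Then align both sequences to a full-length reference. Shared positions with different neighbors indicate two loci, whereas complementary pieces at contig ends could be one split gene.

If you find the fragment and the integrases, report a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA. If too little DNA follows mcrG, leave copy number unresolved. This arrangement is known only from MAGs, so check junction-spanning reads or confirm it by PCR.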